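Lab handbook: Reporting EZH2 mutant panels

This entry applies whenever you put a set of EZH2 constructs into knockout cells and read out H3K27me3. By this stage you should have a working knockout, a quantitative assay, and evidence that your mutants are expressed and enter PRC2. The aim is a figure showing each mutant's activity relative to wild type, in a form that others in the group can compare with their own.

Most people first subtract empty vector, which can make mutants look too weak. EZH1 can increase after knockout and subside with active or inactive rescue, apparently giving unrescued cells extra background.

1. Include a catalytically dead rescue, because it should share the mutants' background.
2. Verify its expression and assembly, because it must occupy PRC2 as they do.
3. Calculate 100 × (mutant − dead)/(wild type − dead) per replicate, so that only shared background is removed.
4. Plot empty vector separately and blot EZH1, because the effect is sparsely documented and may differ in your line.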